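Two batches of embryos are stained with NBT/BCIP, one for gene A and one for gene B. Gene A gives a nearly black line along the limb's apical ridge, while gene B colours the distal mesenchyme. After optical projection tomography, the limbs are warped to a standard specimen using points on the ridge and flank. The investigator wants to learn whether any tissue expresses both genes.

**If the genes really occupy separate layers, will the map show a gap or an overlap?**

Expect an overlap. The black deposit blocks the autofluorescence needed to locate ridge landmarks. It seems logical that A would be displaced outward, but it actually spreads into B's mesenchyme. Averaging more embryos retains this shared error.

**How should the experiment be repeated?**

Above all, reveal A with a peroxidase-linked antibody and fluorescent tyramide, leaving out glutaraldehyde. Develop B lightly enough to preserve the anatomy. Prepare an unstained reference of the same stage in 4% paraformaldehyde with 0.2% glutaraldehyde. Fit and check a thin-plate spline on anatomical landmarks, apply it to the signal, and take the median of roughly four or more limbs.

**Does a narrow overlap that survives these changes prove coexpression?**

No, because even fluorescent maps cannot reliably distinguish thin layers in contact, and the improvement has not been quantified. Gauge your error by mapping markers known to be adjacent but separate. Comparable overlap remains unresolved until you examine sections or label both genes in one embryo.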